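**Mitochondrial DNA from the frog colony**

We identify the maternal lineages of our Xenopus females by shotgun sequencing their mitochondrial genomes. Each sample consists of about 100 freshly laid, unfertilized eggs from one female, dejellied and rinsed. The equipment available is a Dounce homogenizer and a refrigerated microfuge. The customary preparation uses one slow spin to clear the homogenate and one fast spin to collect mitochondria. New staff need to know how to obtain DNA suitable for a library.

Use the customary two spins. They can fall short in material such as moth thorax, which is full of nuclei and leaves much nuclear DNA suspended after 1,000 × g. There, one adds a tuned intermediate spin, discards its pellet and recovers mitochondria from the supernatant. An unfertilized frog egg, however, is one enormous cell with a single cell's chromosomes and millions of mitochondria. Its mtDNA already far outweighs its nuclear DNA, so an extra spin would have almost nothing to remove and would cost yield.

1. Pick out damaged eggs and any bits of maternal tissue. Damaged eggs may contain degraded DNA, and stray tissue brings in nuclei.
2. Homogenize gently in 1 mL of cold 0.32 M sucrose, 1 mM EDTA and 10 mM Tris-HCl, pH 7.8. Sucrose protects the organelles from bursting, while EDTA and cold restrain nucleases.
3. Centrifuge at 1,000 × g for 10 minutes at 4 °C. This removes most yolk and heavy debris, which would otherwise overload the extraction.
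4. Draw off the liquid between the pellet and the floating fat, because that is where the suspended mitochondria are. Carry over as little fat as you can.
5. Centrifuge that liquid at 13,000 × g for 10 minutes at 4 °C and keep the pellet. Going directly to this force collects heavier and lighter mitochondria together.
6. Digest the pellet with proteinase K, treat with RNase and purify the DNA. Eggs hold large stores of both protein and RNA.
7. Measure the yield with a fluorescent dye specific for double-stranded DNA, since residual RNA inflates absorbance readings. If there is too little for the library kit, process more eggs from the same female.
8. Prepare the library, sequence it and map the reads. Confirm coverage around the whole mitochondrial genome before assigning a lineage, because gaps can hide informative sites.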